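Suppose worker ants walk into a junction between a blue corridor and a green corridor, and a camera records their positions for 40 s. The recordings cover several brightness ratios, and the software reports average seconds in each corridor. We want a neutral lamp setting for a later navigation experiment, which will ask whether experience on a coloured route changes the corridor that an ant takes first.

Let a fraction p enter blue and stay dB seconds on average, while the rest enter green and stay dG. Ignoring switching, equal time requires p × dB = (1 − p) × dG, so p = dG/(dB + dG). If blue stays last twice as long, equalising time means dimming blue until p is one third.

Therefore, fit first choice itself against log brightness ratio, select p = 0.5, and confirm with fresh ants. This rough model is unverified for ants, so also compare stays and plot corridor occupancy each second across the intended trial length.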